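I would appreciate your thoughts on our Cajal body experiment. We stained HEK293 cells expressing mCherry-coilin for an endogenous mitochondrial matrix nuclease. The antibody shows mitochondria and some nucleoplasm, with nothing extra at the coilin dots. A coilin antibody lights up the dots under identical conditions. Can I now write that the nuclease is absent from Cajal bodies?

First show that your nuclease antibody can see its target there. Coilin staining demonstrates penetration, but nuclease epitopes could still be hidden.

Express GFP-tagged nuclease lacking its mitochondrial import signal but retaining its epitopes. Repeat your staining with far-red detection, and find Cajal bodies that glow green. Subtract background and compare body-to-nucleoplasm ratios for GFP and antibody. If both are enriched, your original result supports "no detectable enrichment". If only GFP is, although diffuse fusion stains, the assay is blind there. Without green bodies, the antibody remains untested.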